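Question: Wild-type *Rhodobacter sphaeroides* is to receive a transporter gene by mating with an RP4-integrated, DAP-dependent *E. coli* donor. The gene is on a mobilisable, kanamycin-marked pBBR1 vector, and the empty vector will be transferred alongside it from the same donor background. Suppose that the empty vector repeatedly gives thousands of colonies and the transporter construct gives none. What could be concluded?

Model answer: Missing colonies say little about a cargo if the delivery method can fail unaided. That happens with triparental Tn7 mating in this species, where an extra helper strain or pre-expressed transposase improves recovery. That difficulty, however, concerns getting a chromosomal insertion from nonreplicating plasmids. Here pBBR1 replicates in the recipient, so no transposition is required, and the empty vector shows that transfer and selection work.

The ordinary reading therefore holds: something about the insert prevents the plasmid from being transferred or established. Toxicity of the transporter is a good candidate, though it is not proved. Keep the mating as it is, and test a frameshifted version of the gene, which should restore colonies if the protein is responsible.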